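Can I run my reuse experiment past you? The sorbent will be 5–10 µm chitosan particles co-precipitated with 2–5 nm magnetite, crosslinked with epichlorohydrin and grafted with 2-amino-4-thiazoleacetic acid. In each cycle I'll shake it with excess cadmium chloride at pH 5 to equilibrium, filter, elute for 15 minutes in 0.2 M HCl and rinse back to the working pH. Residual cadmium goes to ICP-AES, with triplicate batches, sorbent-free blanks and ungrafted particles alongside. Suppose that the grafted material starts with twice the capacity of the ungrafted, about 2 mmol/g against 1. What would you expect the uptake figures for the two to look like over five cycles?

Let's start with the acid exposure, which totals 75 minutes at about pH 0.7. Magnetite only 2–5 nm across has roughly 200–600 square metres of surface per gram, and swollen chitosan will not keep protons away from it. We should expect some iron to leach, possibly a substantial share. But would that change uptake? Cadmium binds mainly to the polymer's amines and grafted groups, while magnetite at pH 5 contributes little. We also recover the particles by filtration, so weaker magnetism costs us no sorbent. Losing iron oxide could even raise capacity per gram if we reweigh the solid.

To lose much capacity, we would need to dissolve the polymer or cleave the graft. Epichlorohydrin crosslinking prevents the dissolution that plain chitosan would suffer, and hydrolysis of the backbone and linkages is slow in dilute acid at room temperature. Shedding a little loosely attached material is much likelier than losing a large fraction of the sites.

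Could elution fall short? With a radius of at most 5 µm and a rough diffusion coefficient of 10⁻¹² to 10⁻¹¹ square metres per second, diffusion takes seconds to tens of seconds, against the 900 available. Displacing 2 mmol of cadmium and protonating the remaining amines takes roughly 4–8 mmol of acid per gram, or 20–40 mL of eluent. At 100 mL per gram or more we have a comfortable excess, and chloride complexation helps.

So we should expect two nearly flat lines, with the grafted material keeping its roughly twofold advantage. As a rough estimate, cycle five will give 1.8–1.95 mmol/g against 0.9–0.97, with small losses from handling and incomplete stripping. Those figures would support reuse as a cadmium sorbent. If we also want to claim lasting magnetic recovery, we should read iron in the eluates on the same ICP-AES run.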